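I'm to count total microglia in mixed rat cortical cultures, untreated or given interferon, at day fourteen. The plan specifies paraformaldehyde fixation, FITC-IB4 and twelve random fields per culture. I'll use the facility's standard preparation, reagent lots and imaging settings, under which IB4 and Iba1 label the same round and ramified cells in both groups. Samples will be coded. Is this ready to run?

I'm relying on one label for cells that come in different forms. That goes wrong when some forms bind too little label to be seen, and so get recorded as missing. In mixed cortical cultures, IB4 can leave ramified microglia lost against the astrocyte layer, depressing untreated counts especially. That is why totals generally rest on Iba1 or CD11b.

But the error needs cells that Iba1 finds and the lectin doesn't. Under my exact conditions the two agree, for both shapes and both groups, which is the requirement for using IB4 alone.

The plan is ready. I'll stain sister cultures together in calcium-containing buffer, hold the facility's settings fixed, and count every IB4-positive cell in the twelve fields to get total density.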